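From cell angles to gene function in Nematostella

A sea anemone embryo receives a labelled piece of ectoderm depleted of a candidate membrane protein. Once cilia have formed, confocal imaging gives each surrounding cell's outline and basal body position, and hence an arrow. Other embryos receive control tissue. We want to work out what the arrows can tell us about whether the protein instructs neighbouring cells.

Score graft integration in three dimensions before reading the arrows, for the following reason. Cells align with neighbours, so any local cue can spread. Grafting introduces two possible cues, depletion and distortion. In Clytia, poor integration alone can create an aboral pole, whereas core polarity knockdown reverses only aboral neighbours, unless nearby Wnt3 masks it. Both produce reversal, so isolating depletion requires excluding distortion independently. Therefore inspect actin in uncompressed embryos, count and separate protrusions, rosettes and borders ringed by elongated cells, and compare treatments using the remainder. The evidence is slim and may not transfer, so check whether your protruding controls reorient neighbours.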